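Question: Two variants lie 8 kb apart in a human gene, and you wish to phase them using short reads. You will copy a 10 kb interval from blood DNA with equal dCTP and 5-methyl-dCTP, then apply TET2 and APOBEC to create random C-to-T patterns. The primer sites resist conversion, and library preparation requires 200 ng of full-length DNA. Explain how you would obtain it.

Model answer: The marking procedure changes the material that must next be copied from end to end. It is tempting to assume that, once information is fixed in a molecule, any standard reaction will multiply it. However, long templates with many converted bases can amplify poorly or not at all. Weakened pairing between strands might contribute, but the mechanism is unknown.

In this case, roughly half the cytosines are converted across 10 kb. A default PCR could miss the 200 ng target entirely, leaving the variants unphased despite successful marking.

I would therefore use 5-methyl-dCTP twice, first to create the pattern and again to amplify it. Its benefit in the second reaction is an empirical finding, and cooler extension cannot be assumed to replace it. It pairs with G, so the pattern is unaffected.

I would choose a long-range polymerase that reads uracil and incorporates the analogue. A starting reaction would contain 100 µM each of dCTP and 5-methyl-dCTP, 200 µM each of dATP, dGTP and dTTP, about 2 mM magnesium and 0.3 µM of each primer. I would extend for 10–15 minutes at 65–68 °C, run a standard-nucleotide control alongside, and take the earliest point between 15 and 30 cycles that supplies enough full-length DNA.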